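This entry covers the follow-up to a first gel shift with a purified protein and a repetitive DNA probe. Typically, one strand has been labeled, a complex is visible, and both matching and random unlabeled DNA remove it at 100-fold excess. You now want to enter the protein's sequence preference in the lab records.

1. Record the preference as unknown. A large dose of weakly bound DNA can strip even a strongly selective protein from its probe.
2. Prepare both individual strands and the duplex, because the strand you labeled may be the poorer target.
3. Add scrambles of equal length and composition to isolate the effect of base order.
4. Titrate protein against every DNA and fit apparent dissociation constants, since vanished bands cannot rank affinities.
5. Compare the constants. Enter "nonspecific" only if they are similar, and list the DNAs to which that applies.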